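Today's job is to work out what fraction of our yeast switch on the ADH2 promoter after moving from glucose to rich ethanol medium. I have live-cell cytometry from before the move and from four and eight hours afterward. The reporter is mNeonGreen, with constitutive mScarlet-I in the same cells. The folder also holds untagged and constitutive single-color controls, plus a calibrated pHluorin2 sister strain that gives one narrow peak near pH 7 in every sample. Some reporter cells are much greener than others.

Taking glucose away makes me pause over this pair of colors. In carbon-free or minimal ethanol medium, part of a culture can turn acidic enough to lose most of its mNeonGreen signal while keeping its mScarlet-I. Those cells would pass for nonresponders, and I would need to remake the reporter in red and normalize to forward scatter.

But the sister strain settles that question. Its pH is uniform and close to neutral at the very times I am analyzing, which is also what I would expect in rich ethanol medium over this period. At pH 7, both proteins should be almost fully fluorescent. I can use ordinary green/red.

First I'll gate away debris, doublets and budded cells, treating all the files alike. Then I'll use the untagged sample to subtract autofluorescence and the single-color samples to compensate the channels. While those controls are open, I'll look for drift in the red reference, since a new carbon source can change constitutive expression too.

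Next I'll divide corrected green by corrected red for every cell with red clearly above background. The glucose-grown sample defines the repressed state, so I'll put the threshold at the 99th percentile of its ratios. At each later time, my answer is the number of cells above that threshold divided by the number analyzed. I'll confirm that those cells have actually gained green, and nudge the threshold both ways to see whether the answer depends heavily on my choice.

I'll send back both fractions with their histograms, and describe the dimmer cells as having made less reporter. A sentence about the pH readings will explain why that interpretation is reasonable. If we later switch to minimal medium or sample much later, I'll want fresh pH readings, but these files can be analyzed today with the strain we have.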